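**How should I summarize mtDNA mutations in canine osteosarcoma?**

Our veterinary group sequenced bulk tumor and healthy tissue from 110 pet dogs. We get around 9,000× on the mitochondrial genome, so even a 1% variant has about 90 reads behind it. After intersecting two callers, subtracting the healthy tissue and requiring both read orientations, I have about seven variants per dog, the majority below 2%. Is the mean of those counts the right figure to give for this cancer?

Real mitochondrial mutations in mammals have a recognizable pattern. They are mostly transitions with a strong strand bias, which technical errors generally do not reproduce. That lets you test a group of calls even when each one looks convincing.

Yours need that test, since so many sit just over the limit that the mean could be several times too high. Ninety reads can all carry the same systematic error, in both orientations, and both callers will believe them. Subtraction also fails if that error reaches, say, 1.2% in the tumor and 0.8% in healthy tissue.

1. Start with a comparison set found by both callers, at over 5% in tumor and under 1% in healthy tissue, with at least two reads in each orientation. Human analyses mask 513–525 and 3105–3109, but those coordinates do not transfer. Identify troublesome sites in the dog reference, such as the control-region repeat.

2. Graph that set by substitution, strand and neighboring bases. Human tumors show mainly heavy-strand C>T and light-strand T>C, with the bias reversed in the control region, so graph that region separately.

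3. Graph your 1–2%, 2–3% and 3–5% calls likewise. This tells you the most. If the strands even out and transversions swell as the fraction drops, suspect artifacts. Look especially at T>G, which a C>A oxidation check overlooks.

4. Calculate (p − r)/(1 − r), with p the suspect change's share of the bin and r its share of the comparison set. Roughly that much of the bin, or more, is false, provided the true spectrum is the same throughout.

5. Take the mean above 5% unless every bin you would add looks like the comparison set. Check it, and any recurring sites, against other canine data if available.

The 5% default comes from limited human evidence, so your graphs have the final say. It also discards real variants. Call odd-looking bins unresolved, project nothing from them, and confirm a sample with independent, error-corrected libraries if they matter to you.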